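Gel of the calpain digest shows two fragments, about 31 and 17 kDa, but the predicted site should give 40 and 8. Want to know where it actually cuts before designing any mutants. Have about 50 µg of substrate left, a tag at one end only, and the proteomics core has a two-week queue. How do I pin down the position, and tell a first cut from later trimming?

I would get intact masses of the fragments by LC-MS, and run a time course with an anti-tag blot while you wait. With a known sequence, masses accurate to a dalton or two usually identify the bond. Join the queue now, but ask about a walk-up slot or a chemistry department instrument, since this is a short run.

Both pairs total 48 kDa, so a single cut elsewhere is the best bet. Calpain favours exposed, flexible regions, and sequence predictions are unreliable. Gel sizes can also mislead, and trimming 40 to 31 would not explain the 17.

I would divide the material like this:

- Use 15 µg for the time course. Take samples at 0, 0.5, 2, 5, 15 and 60 minutes with about fivefold less calpain, stopping with EDTA in excess over calcium. Run 2 µg per lane for Coomassie and 100 ng for the blot. Include calpain alone with calcium, because its small subunit and autolysis products run near your bands.
- Use 10 µg for intact mass, split between undigested, early and late samples. Quench with EDTA and freeze, without SDS.
- Keep 25 µg for repeats or Edman sequencing, the best fallback. Blot onto PVDF, stain with Coomassie and request five or six cycles on the C-terminal fragment, whose new N-terminus marks the cut. A commercial service may beat the queue.

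The blot shows which fragment carries the tag, locating the cut roughly 155 residues from a known end. A first cut gives two fragments that appear together as the parent disappears, with masses summing to the parent plus 18 Da. Trimming gives bands that appear later at the expense of earlier ones, and leaves a gap in that sum. Use a gel that retains 8 kDa so you can catch a transient 40 and 8 pair.

When designing mutants, target P2, where calpain prefers leucine or valine, and recheck the digest because cleavage often shifts nearby.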